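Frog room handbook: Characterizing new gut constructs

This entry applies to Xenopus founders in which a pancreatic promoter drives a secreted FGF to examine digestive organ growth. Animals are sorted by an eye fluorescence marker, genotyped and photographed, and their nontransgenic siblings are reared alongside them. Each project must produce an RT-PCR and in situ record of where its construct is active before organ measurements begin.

1. Keep every part of each related, FGF-responsive organ from every founder, including both lung buds separately. Choose organs by shared origin, receptor expression and loss-of-function phenotypes. Dissecting just the advertised domain is risky, because the cargo may perpetuate cells with fleeting promoter activity. Mouse Pdx1-FGF10 founders develop malformed lungs about half the time, occasionally in a solitary lobe, which is why every lobe needs sampling. In frogs, this is only a possibility to test.
2. Examine the earliest wild-type buds for the promoter's own gene product at high sensitivity. Older tadpoles may have switched it off.
3. Harvest early and note overgrowth, since survivors may underrepresent affected animals.
4. Assay each subdivision with transgene-specific primers and hybridize sections at several depths. A tiny source of secreted protein is easily missed.
5. Use nontransgenic siblings as negatives, because an unaffected side may already have encountered FGF.
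6. Count independent founders sharing each defect, then co-stain for cargo and endogenous protein. Repetition argues against insertion effects, and prolonged endogenous staining suggests retained progenitors.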